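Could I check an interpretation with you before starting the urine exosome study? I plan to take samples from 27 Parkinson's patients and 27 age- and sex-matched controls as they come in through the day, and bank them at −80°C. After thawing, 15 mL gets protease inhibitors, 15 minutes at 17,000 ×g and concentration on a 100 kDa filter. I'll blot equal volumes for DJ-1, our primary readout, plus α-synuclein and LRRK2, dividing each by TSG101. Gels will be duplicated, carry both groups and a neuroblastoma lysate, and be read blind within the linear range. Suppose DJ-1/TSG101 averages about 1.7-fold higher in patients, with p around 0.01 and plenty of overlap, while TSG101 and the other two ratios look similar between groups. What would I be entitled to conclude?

Collection time changes urine concentration, but dividing by TSG101 largely cancels dilution. To produce a 1.7-fold difference, timing would have to differ systematically between groups and affect DJ-1 selectively. That is unlikely with both groups sampled through the day.

Freezing does more than preserve: it ruptures cells left in urine, releasing DJ-1 that the later spin cannot remove. Substantially more blood in patients' samples should also raise α-synuclein, which is abundant in red cells, so that explanation fits poorly. A contribution from leukocytes or epithelial cells remains possible, and a brief low-speed spin before banking would cheaply limit it.

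The spin and filter also determine what is measured. Centrifugation removes some vesicles trapped in uromodulin, but similar TSG101 argues against a large unequal loss. The filter should pass much of the free DJ-1, a dimer of roughly 40 kDa, while retaining aggregates and protein complexes alongside vesicles. This limits claims about where DJ-1 resides without undoing the measured difference.

The supported conclusion is that DJ-1 relative to TSG101 is higher on average in vesicle-enriched urine concentrates from these patients, with no detected difference in the other two ratios. As the prespecified primary result, it is a credible association worth testing in an independent cohort. It does not establish that the extra DJ-1 is inside exosomes, comes from the brain, or reflects disease rather than treatment, and the overlap makes it unlikely to diagnose individuals on its own.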